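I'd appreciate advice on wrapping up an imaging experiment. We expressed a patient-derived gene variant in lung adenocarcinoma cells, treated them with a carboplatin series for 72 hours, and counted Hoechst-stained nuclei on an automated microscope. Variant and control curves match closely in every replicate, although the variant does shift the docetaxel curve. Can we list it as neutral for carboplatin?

A cell that will die next week still has a countable nucleus today. Because carboplatin kills slowly, matching day-three counts could conceal strong resistance. Neither consistent replicates nor the docetaxel shift shows that you waited long enough. This concern is extrapolated from limited protein-stain evidence, so test it directly. Image parallel plates after 72 and 120 hours of exposure in three independent experiments, adding lower doses and keeping untreated wells subconfluent. Compare IC50(variant)/IC50(control) at both times. Until then, list the variant as "no difference detected at 72 hours; longer exposure untested."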